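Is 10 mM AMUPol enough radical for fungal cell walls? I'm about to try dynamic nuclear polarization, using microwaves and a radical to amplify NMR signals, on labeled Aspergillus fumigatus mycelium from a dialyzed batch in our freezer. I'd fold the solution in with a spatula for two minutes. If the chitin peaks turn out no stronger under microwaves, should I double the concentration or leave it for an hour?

Your concentration is fine, but swap the spatula for a pestle. At 10 mM, previously frozen and dialyzed A. fumigatus mycelium gives around thirty times the signal once it has been ground in the solution. Simply mixed, it gives no increase, and mixing for longer won't help. The reason isn't pinned down: grinding likely works radical into the wall, but it could also blend glycerol with trapped water so that everything freezes as an even glass.

Use freshly made AMUPol solution in 60:30:10 d8-glycerol/D2O/H2O by volume, at 50 µL per 5 mg of mycelium. Give it a thorough 10–15 minutes of grinding, then transfer 3 mg of the moist material to a 3.2 mm sapphire rotor. Run at roughly 105 K, spinning at 8 kHz at the magic angle.

To see your gain, divide the carbon cross-polarization intensity with microwaves by the intensity without them, keeping other settings fixed. Use the sugar peaks at 99–105 ppm so that you aren't measuring glycerol. Stay at 10 mM and grind your very first sample.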